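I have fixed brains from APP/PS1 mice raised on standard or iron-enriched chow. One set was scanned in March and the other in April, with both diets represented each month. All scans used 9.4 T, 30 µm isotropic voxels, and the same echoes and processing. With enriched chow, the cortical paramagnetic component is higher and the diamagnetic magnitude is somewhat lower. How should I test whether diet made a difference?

Dismissing this pattern as a resolution artifact would be a mistake. That artifact arises when one group has coarser voxels, which can make DECOMPOSE-QSM raise paramagnetic susceptibility and lower diamagnetic magnitude in identical tissue. Your brains were all imaged at 30 µm, so voxel size cannot explain the difference.

Go ahead with the ordinary analysis. Draw matching cortical regions, exclude vessels and artifacts, and calculate each component's mean per mouse. Compare diets with scan month as a blocking factor, and report confidence intervals. Confirm with iron or ferritin staining before attributing the increase to iron.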